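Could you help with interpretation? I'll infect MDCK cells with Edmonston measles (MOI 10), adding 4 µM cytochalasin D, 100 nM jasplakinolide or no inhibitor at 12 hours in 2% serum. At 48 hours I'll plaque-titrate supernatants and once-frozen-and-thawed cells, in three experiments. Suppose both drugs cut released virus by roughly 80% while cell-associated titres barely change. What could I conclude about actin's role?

You could conclude that normal actin dynamics are needed for efficient release of infectious measles virus, and matter much less for producing cell-associated infectivity after 12 hours. That points to a late step, such as delivering components to budding sites, budding itself or detachment of particles.

The cell-associated titre is what makes this reading persuasive. Thirty-six hours is a long exposure to actin drugs, so it is natural to wonder whether the cells are simply dying. However, toxicity severe enough to cut production fivefold should lower cell-associated virus too. Measles infectivity decays over hours at 37 °C, so a normal titre at 48 hours is unlikely to be left over from cells that stopped producing long before. Membrane damage would also tend to spill virus into the medium, pushing the supernatant titre up. General toxicity therefore fits your pattern poorly, even if the treated cells look rounded.

The timing helps as well. At an MOI of 10, nearly every cell is infected at the outset, and entry is over well before you add the drugs. Differences in entry or subsequent spread would not account for the drop.

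You should not expect the unreleased virus to produce an obvious rise in the cell fraction. Most measles infectivity normally stays cell-associated. If, for illustration, 10% were usually released, retaining four-fifths of that would raise the cell-associated titre by only about 9%, well within plaque assay variation.

Finally, the two drugs act in different ways. Cytochalasin D caps growing filament ends and disrupts the network, whereas jasplakinolide stabilises filaments. Getting the same outcome from both argues against an off-target effect of either, and suggests that release needs filaments that can turn over. They need not block the same late step, which titres cannot resolve, but both would implicate actin in getting infectious virus out of the cell.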